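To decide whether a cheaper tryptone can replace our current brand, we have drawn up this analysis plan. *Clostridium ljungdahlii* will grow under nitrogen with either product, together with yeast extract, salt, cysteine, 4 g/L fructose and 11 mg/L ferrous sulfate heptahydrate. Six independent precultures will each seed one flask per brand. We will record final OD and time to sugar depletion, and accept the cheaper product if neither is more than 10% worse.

The usual paired comparison is appropriate. Where complex ingredients provide all the iron, they can cap biomass and leave cells slowly finishing their sugar, so a brand difference might simply reflect metal content. Here both media receive about 40 µM iron, roughly twice the estimated demand for this much fructose, and that concern does not apply. For each outcome, we will calculate the log ratio of cheaper to current brand within each preculture, then back-transform the mean and its 95% confidence interval. We will switch if both intervals exclude a deterioration greater than 10%.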